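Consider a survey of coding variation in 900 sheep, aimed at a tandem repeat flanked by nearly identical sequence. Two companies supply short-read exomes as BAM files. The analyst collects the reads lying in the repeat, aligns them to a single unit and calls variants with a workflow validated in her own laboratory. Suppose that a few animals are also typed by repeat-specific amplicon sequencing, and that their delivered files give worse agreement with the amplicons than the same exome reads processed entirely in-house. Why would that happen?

Reads chosen by mapped position depend on the pipeline that mapped them. A read left outside the repeat is never extracted, and later alignment to one unit cannot restore it. Two first alignments of identical reads can therefore end in different calls.

The resulting loss of accuracy is known in human short-read exomes at LPA KIV-2. In sheep it is a risk to be checked, and the human figures give no estimate of its size. Even at LPA, the responsible component is uncertain. Programs may divide reads differently between the repeat and its neighbors, but references, options or filters could equally explain it.

Begin by comparing each company's BAM headers with the validated aligner, version, options and reference. Where they differ, take about eight animals per company, covering any known repeat subtypes. Process each from the delivered file and after remapping all reads to the whole genome. Compare extracted reads, subtype assignments, calls and variant fractions. Agreement demonstrates consistency, whereas the amplicons test accuracy.

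Keep a company's files if its subset agrees. Otherwise, remap its whole batch before extraction or pooling.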